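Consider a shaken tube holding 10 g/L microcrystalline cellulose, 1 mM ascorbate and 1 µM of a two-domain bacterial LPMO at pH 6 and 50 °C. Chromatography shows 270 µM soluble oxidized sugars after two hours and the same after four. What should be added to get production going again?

Start from where the ascorbate goes. Each cleavage uses about one molecule, so

remaining ascorbate ≈ A − S − B − W,

where A is starting ascorbate, S is soluble product, B is oxidized sites on the solid, and W is loss to side reactions. Here that leaves 730 µM − B − W. A binding module often keeps B small at this loading, and W is unknown, so exhaustion does not follow.

Production also requires active enzyme, which probably decays faster when peroxide is in excess. Since ascorbate generates peroxide, replenishing both reagents can shorten the new enzyme's life and give less product than enzyme alone.

The two additions must therefore be separated. Give portions of the suspension nothing, copper-loaded enzyme, ascorbate, both, or cellulose plus ascorbate, at the original doses. After 20 hours, filter, digest with endoglucanase and quantify oxidized dimers and trimers. Calculate

gain = dilution-corrected product − control.

If enzyme alone gives a gain, usable reductant and substrate remained. Add ascorbate only if gain(both) exceeds gain(enzyme). The penalty is known for few enzymes, so measure yours.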